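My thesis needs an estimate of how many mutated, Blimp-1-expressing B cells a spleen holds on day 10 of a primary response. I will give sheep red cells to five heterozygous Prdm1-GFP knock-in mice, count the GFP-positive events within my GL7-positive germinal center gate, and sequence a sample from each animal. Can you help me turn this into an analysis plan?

Taken at face value, that count would be too low. Some strongly GFP-positive cells are as mutated as germinal center cells but show little or no GL7, probably having lost it on the way to becoming plasma cells. Counting every green cell as mutated would mislead you too, because GL7-negative dim cells mostly lack mutations.

A workable plan is to open a GL7-versus-GFP plot on all B220-positive, IgD-low, CD95-positive events. Define background with wild-type germinal center cells and split the signal above it into dim and bright. Tally GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells separately. Omit GL7-negative dim cells and the largely unmutated B220-intermediate, CD138-positive plasma cells, without excluding on CD138 alone. List GL7-low dim cells apart, since they could go either way.

Sequence heavy chains from each retained fraction, using follicular B cells as background. Multiply each fraction's cells per spleen by its proportion of mutated cells. Report the sum, and show how much came from outside your original gate.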